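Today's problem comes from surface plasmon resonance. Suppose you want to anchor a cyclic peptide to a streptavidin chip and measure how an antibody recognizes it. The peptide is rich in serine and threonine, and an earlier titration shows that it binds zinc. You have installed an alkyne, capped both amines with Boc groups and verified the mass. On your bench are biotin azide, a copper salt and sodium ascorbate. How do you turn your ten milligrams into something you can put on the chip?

The detail to act on is the zinc. When a peptide is known to bind any transition metal, put a copper ligand in the very first click reaction.

You may object that we capped the amines. We did, but all those hydroxyls and amides are still sitting close together, and they may bind copper too. At ten mole percent catalyst, there are ten peptides for every copper ion. You can lose the working catalyst entirely and get nothing back but alkyne.

So write this down. Make the protected peptide about 8 mM in DMF, under argon, with two equivalents of biotin azide. Premix copper(I) iodide with 2,2′-bipyridine, and add that along with sodium ascorbate. Try 0.2, 0.2 and 0.4 equivalents respectively, treating those as an opening guess. After two hours at room temperature, run an LC-MS, and warm to 60°C if conversion is slow.

What are you looking for? The alkyne should shrink, and a new peak should show singly and doubly charged ions corresponding to peptide plus azide. Only then do you purify, on C18, with 10 to 90 percent acetonitrile in water containing 0.1 percent TFA. Take off the Boc groups with one part concentrated hydrochloric acid to three parts isopropanol for two hours at room temperature, testing a little first, and purify again.

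Now, the evidence here is slender, and some labs manage where others fail. Trapping is an inference, and bipyridine might also help by stabilizing copper(I) or speeding catalysis. Test your own case, especially if it stalls. React the azide with a simple alkyne in two vials, one spiked with peptide. If both fail, suspect your reagents or oxygen. If only the spiked vial suffers, suspect trapping, and compare small reactions with more copper-ligand complex, or with THPTA or TBTA.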